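Anyone studying antibiotic tolerance might expect the indole dose that protects ordinary Pseudomonas to be the right one for testing its mutants. But mutations can move the protective dose up or down, possibly by changing how stressful indole is. A mutant tried at just that dose can be wrongly declared unprotectable.

Formulators meet the reverse error. A drug embedded in an acid-resistant polymer can release well in standard test fluid and poorly in slightly more acidic fluid, probably because it crystallizes while trapped. Both responses change over a narrow range, which a single customary test point conceals.

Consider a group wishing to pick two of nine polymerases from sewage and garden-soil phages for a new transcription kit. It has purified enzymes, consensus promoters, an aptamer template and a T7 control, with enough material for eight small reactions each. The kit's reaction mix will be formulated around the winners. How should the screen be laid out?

Several unfamiliar candidates must be compared before their working ranges are known. Giving them all the standard's recipe would reward resemblance to the standard. T7 thus stands where the ordinary bacterium stood, and, as with the polymer, a modest pH shift could transform the result. The group could reject its strongest enzyme.

Where to look is a matter of experience. Certain mined phage polymerases have a sharp maximum near pH 6.5, and yield two- to sixfold less in T7 buffer. Steps of a whole unit, at 6, 7 and 8, can straddle it.

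The eight reactions should therefore be duplicates at pH 6.0, 6.5, 7.5 and 8.0, at 37 °C. Use 40 mM MES for the lower pair and HEPES for the upper, since Tris buffers poorly below 7. Read in a shared neutral dye buffer, and shortlist on each enzyme's highest signal.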